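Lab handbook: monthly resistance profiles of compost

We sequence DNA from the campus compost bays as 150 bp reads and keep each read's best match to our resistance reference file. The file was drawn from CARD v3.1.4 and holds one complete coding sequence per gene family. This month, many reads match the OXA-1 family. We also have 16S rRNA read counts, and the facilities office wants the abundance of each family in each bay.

Use the best-match counts as usual.

1. Total the reads by family, because each has a single complete reference. Labels need tracing to a full-length allele when a database includes shortened duplicates, as unfiltered CARD v3.1.4 does with OXA-33 and OXA-140, both pieces of OXA-4. Our file leaves nothing to merge.
2. Calculate (gene reads / gene length) / (16S reads / 16S length), which adjusts for length and bacterial sequencing depth.
3. Label the result "OXA-1 family," because one representative cannot identify an allele. This request needs no assembly.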